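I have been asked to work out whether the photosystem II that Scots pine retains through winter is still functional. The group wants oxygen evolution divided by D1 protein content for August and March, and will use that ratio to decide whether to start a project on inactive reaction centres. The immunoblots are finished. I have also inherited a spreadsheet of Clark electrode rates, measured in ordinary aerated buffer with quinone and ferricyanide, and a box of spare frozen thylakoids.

My ratio is only as good as its numerator. In aerated buffer, illuminated pine thylakoids take up oxygen even with those acceptors present, and March material does so more strongly. I would be counting that consumption as inactive centres, and might launch a project on an artefact. Subtracting dark drift won't rescue the spreadsheet, because the uptake needs light.

So I need to thaw the spares and remeasure. I'll bubble nitrogen through the buffer and acceptors in the closed chamber until the signal is zero. Then I'll add thylakoids in darkness and keep bubbling for roughly ten seconds, until the oxygen they carried in is gone. I'll stop the gas, seal without bubbles and immediately give 60 seconds of light.

I want the early linear slope, before evolved oxygen feeds the uptake again. Drift-corrected nmol/mL/min × mL × 60 ÷ µg chlorophyll gives µmol O₂ per mg chlorophyll per hour. Only then will I divide by D1 per chlorophyll, labelling the result as net activity. Matched aliquots in air will show how distorted the old numbers were.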